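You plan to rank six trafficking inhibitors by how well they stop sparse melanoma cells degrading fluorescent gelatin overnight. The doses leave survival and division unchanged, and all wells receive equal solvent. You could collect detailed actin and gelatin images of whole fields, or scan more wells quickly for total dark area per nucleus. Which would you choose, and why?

Model answer. Toxicity is the obvious concern, but these doses spare survival and division. What matters is that one total would cover activity in two places. When a treatment acts on one part of a sum, the untouched remainder makes its effect look small. Likewise, a kinase can remodel the few protein complexes it binds while a measurement of all the complexes barely moves.

Here, degradation beneath cells could conceal a steep fall between them, so an effective inhibitor might be ranked as weak.

I would collect the detailed images, because distant degradation, probably caused by protease released on vesicles, can change much more than local degradation. Using a filled actin mask, I would score the percentage of cells with underlying spots, underlying spots per degrading cell, and outside spots per cell-free area, then rank the compounds on each. Since an inhibitor might merely stop cells wandering and leaving footprints, I would also track treated and control cells on the same gelatin.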